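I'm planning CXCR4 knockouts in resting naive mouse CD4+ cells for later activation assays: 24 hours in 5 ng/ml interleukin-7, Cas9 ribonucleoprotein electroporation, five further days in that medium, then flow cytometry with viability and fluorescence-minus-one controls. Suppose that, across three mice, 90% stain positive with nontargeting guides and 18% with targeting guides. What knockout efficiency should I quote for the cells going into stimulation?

Quote about 80% knockout, measured as loss of surface CXCR4 among live cells five days after electroporation. The calculation is (90 − 18)/90, which allows for the 10% of cells that score negative even with nontargeting guides. Work it out for each mouse against its own control, and report the mean and spread alongside the raw percentages.

The main thing to consider in resting cells is leftover protein, because they divide too little to dilute what they made before editing. That would make you underestimate the knockout if the protein lasted for many days. CXCR4, however, is continually internalised and degraded, with turnover on the scale of hours, so five days is ample. Interleukin-7 and electroporation can affect receptor levels, but both groups receive them, and 90% staining in the controls leaves plenty of room to detect a loss.

Since you are staining at the point when stimulation would begin, the figure describes the population you will actually use: about 80% knockout, with 18% of live cells still CXCR4-positive.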